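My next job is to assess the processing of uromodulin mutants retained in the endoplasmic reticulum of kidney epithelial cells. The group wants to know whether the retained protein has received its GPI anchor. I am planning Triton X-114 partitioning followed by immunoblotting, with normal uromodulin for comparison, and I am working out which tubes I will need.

Aqueous signal need not mean missing anchors. Certain anchored prion mutants partition incompletely in N2a cells, and uromodulin might too. I will first repartition the native detergent phase after incubation with and without phosphatidylinositol-specific phospholipase C (PIPLC), tracking an endogenous anchored control.

If only that control moves, or much uromodulin remains aqueous, I will try denaturing the unresolved pool in 3 M guanidine hydrochloride. Dilution to 0.5 M will not permit digestion, so I must add fresh Triton X-114, separate, discard the aqueous layer and redilute first. I will assign anchors only to pools that PIPLC releases.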